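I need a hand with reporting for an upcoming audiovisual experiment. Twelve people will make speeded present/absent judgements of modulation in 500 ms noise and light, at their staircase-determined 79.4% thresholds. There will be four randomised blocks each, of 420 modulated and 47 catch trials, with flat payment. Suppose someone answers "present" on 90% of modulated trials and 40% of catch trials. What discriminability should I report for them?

The usual calculation is d′ = z(hits) − z(false alarms), which here is 1.28 + 0.25, or 1.53. The 40% false-alarm rate may look worrying, but about nine trials in ten are modulated, so leaning towards "present" is sensible. That is the kind of criterion shift d′ is designed to separate from sensitivity.

One concern is that speeded responses and flat payment could encourage pressing "present" without attending, which would lower d′. If a fifth of trials were such guesses, sensitivity on the remainder would be roughly 1.8. Nothing in these rates requires that explanation, though. The person correctly rejects 60% of the rare catch trials, and an unbiased yes/no observer at 79.4% correct would have a d′ of about 1.64, close to this value. That comparison depends on your staircase task, but only a sizeable cluster of implausibly fast responses would make me reconsider.

The formula also assumes equal variance on modulated and catch trials, which one pair of rates cannot test. If the modulated distribution were 25% wider, the corresponding unequal-variance index would be about 1.64, which would not change the interpretation.

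Catch trials are comparatively scarce, but four blocks give you 188 of them alongside 1,680 modulated trials. Neither rate is near enough to zero or one to need correction, and the standard error of d′ is roughly 0.10, mostly from the false alarms.

Report d′ ≈ 1.53, with an approximate 95% interval of 1.3 to 1.7, and state that it uses the equal-variance model. Give the hit and false-alarm rates alongside it, together with the criterion, c ≈ −0.51, which indicates a moderate bias towards "present".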